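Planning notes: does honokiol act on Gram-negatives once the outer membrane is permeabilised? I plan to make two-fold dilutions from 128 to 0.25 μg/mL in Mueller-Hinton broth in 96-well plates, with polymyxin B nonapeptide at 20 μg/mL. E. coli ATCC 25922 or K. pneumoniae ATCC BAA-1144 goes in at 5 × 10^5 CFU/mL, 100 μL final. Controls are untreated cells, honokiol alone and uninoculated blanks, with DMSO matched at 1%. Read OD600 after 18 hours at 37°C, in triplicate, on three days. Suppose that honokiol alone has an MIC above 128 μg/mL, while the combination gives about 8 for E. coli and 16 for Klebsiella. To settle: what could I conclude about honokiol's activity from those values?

If I follow a bacterium into the well, it meets the nonapeptide and honokiol together. Within minutes, the peptide binds its lipopolysaccharide and loosens the outer membrane, letting hydrophobic honokiol reach the inner membrane. There is no wash or transfer during which it could reseal, and its descendants face the same mixture.

Could the peptide itself be stopping growth? I have no peptide-only control listed, so that deserves a thought. However, the nonapeptide lacks polymyxin B's fatty acyl tail and most of its killing activity, and these species generally tolerate well above 20 μg/mL. More decisively, every combination well contains the same amount. An MIC of 8 or 16 means that cells grew with the peptide at all the lower honokiol concentrations, down to 0.25 μg/mL. If the peptide alone were inhibitory, the whole row would be clear. It might stress the cells somewhat, but it cannot by itself produce that dose threshold. A peptide-only well would be a cheap way to document this.

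I also wonder whether the cells really experience 128 μg/mL in the honokiol-only wells, since it is poorly soluble and precipitate could add to OD600. That could blur the top of the series, so I would inspect those wells. It is unlikely to matter at 8 to 16 μg/mL, where I have growth without the peptide and inhibition with it.

I could therefore conclude that honokiol inhibits both strains when the outer membrane is permeabilised. With the MIC alone at 256 μg/mL or more on this scale, the nominal shifts are at least 32-fold for E. coli and 16-fold for Klebsiella. This supports outer membrane exclusion, probably working with efflux, as the main reason for its inactivity alone. The values show growth inhibition without establishing killing or a target, and the single dilution between the strains is within normal MIC variation.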